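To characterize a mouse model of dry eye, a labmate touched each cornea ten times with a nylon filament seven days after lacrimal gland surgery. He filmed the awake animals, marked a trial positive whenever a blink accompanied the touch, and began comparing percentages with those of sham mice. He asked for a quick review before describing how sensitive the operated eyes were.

He should first split the blinks by when they begin. In rats, newly tear-deficient eyes can blink less during pressure yet frequently on withdrawal, so pooling can disguise a reduced response as hypersensitivity. Mice need their own check, which his videos allow. He should mark contact and lift-off, then calculate sensitivity as the percentage of valid touches with closure starting between them. Alongside it, he should report the percentage with a blink only immediately after lift-off, and the sum. If withdrawal blinks prove rare, his original scoring will change little.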